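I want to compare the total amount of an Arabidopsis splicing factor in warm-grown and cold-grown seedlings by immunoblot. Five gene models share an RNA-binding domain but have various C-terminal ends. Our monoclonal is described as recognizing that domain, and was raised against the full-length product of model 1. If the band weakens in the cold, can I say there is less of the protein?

Check which isoforms your clone recognizes before making that claim. Its immunogen includes a variable tail. In fly Mmp1, a tail-dependent monoclonal misses an isoform containing its advertised domain while detecting more than its source isoform, and yours might too.

Merge models encoding identical proteins, then align each with the whole immunogen. Expect complete matches to be detected. Alignment cannot decide partial matches, so express those separately with tags and blot for both tag and protein. If any gives a tag-only band, compare your seedlings using an antibody raised entirely against shared sequence.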